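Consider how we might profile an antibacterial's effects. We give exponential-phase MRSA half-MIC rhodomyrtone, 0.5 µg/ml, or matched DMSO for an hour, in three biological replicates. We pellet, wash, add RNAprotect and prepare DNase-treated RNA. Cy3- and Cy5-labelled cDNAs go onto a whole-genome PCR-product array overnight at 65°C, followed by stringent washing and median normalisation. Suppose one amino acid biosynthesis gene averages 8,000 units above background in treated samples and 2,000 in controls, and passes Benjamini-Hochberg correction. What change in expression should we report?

The transcript first passes through pelleting and washing in living cells, before RNAprotect stabilises it. Bacterial messages turn over within minutes, and a nutrient-free wash can induce amino acid biosynthesis genes. Both groups receive the same handling, however, so shared decay or induction largely cancels. Creating the whole result would require a fourfold difference in their response to washing, which is unlikely with a brief, cold wash. Strong induction in both would more probably blur a real difference.

The RNA then becomes labelled cDNA, with DNase having removed the genomic contribution. Cy3 and Cy5 differ in incorporation and brightness, but median normalisation removes the overall imbalance, and residual gene-specific bias is usually far below fourfold.

Finally, the cDNA could bind related probes, or related cDNAs could bind this spot. Hybridisation at 65°C and stringent washing limit this, and any shared nonspecific signal would tend to shrink the ratio. Both signals are well above background and below the usual scanner ceiling.

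The result to report is 8,000/2,000, an approximately fourfold increase in relative transcript abundance (log2 ratio of 2) after one hour of half-MIC rhodomyrtone compared with DMSO.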